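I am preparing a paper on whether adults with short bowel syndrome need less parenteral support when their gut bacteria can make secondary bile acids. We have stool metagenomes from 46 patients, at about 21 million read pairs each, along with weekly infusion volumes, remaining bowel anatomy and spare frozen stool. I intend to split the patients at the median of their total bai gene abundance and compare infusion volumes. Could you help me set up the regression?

First rebuild your patient groups around baiE, because the regression depends on who counts as a carrier. Your total includes baiA, baiB, baiCD, baiF and baiH, which can all occur in short bowel stool containing almost no secondary bile acids. They probably pick up related enzymes in other bacteria, so a median split could sort patients by organisms that lack the pathway.

1. Collect all eight Bai proteins, where present, from Clostridium scindens, the uncultured Oscillospiraceae CAG:103 and UBA11811, Dorea sp. AM58-8 and Eubacterium sp. c-25. Add homologs as decoys. A narrow database misplaces real carriers, while compensating with looser matching admits baiE-like genes from outside complete operons.
2. Align at 80% identity over 30 residues, requiring two independent fragments per gene. Examine each patient's genes separately.
3. Assign patients with baiE plus baiG or baiI to the carrier group, and confirm that the five common genes accompany them. Assign those lacking baiE, baiG and baiI to the comparison group.
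4. Review the alignments of everyone else, then assign them by baiE. Some producers lack baiG or baiI.
5. Estimate fragment yield as read pairs × carrier abundance × gene length / genome length. Your depth gives three fragments for a 500 bp gene in a 3.5 Mb genome at 0.1% abundance, so rarer carriers will often be missed.
6. Measure bile acids in some frozen aliquots, including those with unsupported baiE. Carriers should have substantial deoxycholic and lithocholic acids, and the others mostly primary bile acids. The rule has little validation, so settle thresholds here before looking at outcomes.

Then regress infusion volume on carrier status, adjusting for remaining small bowel length and colon continuity. Repeat the fit without the uncertain patients and shallow negatives. If few carriers remain, keep the model small and emphasize the confidence interval.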